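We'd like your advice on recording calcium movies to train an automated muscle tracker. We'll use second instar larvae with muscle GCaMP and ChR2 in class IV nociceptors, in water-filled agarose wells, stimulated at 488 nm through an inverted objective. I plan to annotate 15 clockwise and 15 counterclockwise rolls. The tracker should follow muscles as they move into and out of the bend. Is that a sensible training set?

A tracker trained on that set could score well overall while following relaxation poorly. Your setup shows the facing muscles contracting about four fifths of the time, despite an even mix of directions. Expect only around six relaxing movies among your 30, to be shared between training and testing.

Label your first 20 or so rolls by phase before outlining any muscles. If relaxing ones are uncommon, try stimulating from above and see whether the proportions flip. They may not, and it's unclear whether your imaging beam, which also excites ChR2, can be turned down far enough.

If you remain short, record more. As a first guess that still needs checking, allow six rolls for each relaxing movie, or 90 for 15. You'll need many more larvae, as most won't roll.

If that is unaffordable, try driving the Goro neurons. This produces both orientations, but a better yield is only a possibility, so require an improvement in another 20 rolls before switching.

Build your annotation set by phase, and report accuracy separately for contraction and relaxation.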